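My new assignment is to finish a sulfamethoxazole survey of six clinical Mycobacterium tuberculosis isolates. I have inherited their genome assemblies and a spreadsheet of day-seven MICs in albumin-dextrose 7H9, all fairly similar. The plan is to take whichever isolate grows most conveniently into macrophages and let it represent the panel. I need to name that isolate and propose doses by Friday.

Before treating these isolates as interchangeable, I should search the assemblies for metH truncations like the one in CDC1551. The spreadsheet cannot reveal them, because without B12 every isolate makes methionine through MetE. Once B12 represses that enzyme, as it probably does in host cells, an isolate lacking MetH has no way to recycle methylfolate. Its MIC might fall as much as a hundredfold or so. Choosing it unknowingly would flatter the drug.

On Friday I will therefore propose new plates, including a known MetH-intact reference. Each isolate gets 0.03–64 µg/mL drug in base medium, in medium with cyanocobalamin, and in medium with cyanocobalamin and 1 mM L-methionine. I will work upward from 1 µM vitamin, kept dark, until the endpoints stabilize.

A large ratio of base MIC to B12 MIC flags sensitization, and the methionine wells test whether it is merely starvation. Any condition without drug-free growth gets no MIC.

This effect is documented in few backgrounds. If both genotypes turn up, I will compare them in serum-fed macrophages.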